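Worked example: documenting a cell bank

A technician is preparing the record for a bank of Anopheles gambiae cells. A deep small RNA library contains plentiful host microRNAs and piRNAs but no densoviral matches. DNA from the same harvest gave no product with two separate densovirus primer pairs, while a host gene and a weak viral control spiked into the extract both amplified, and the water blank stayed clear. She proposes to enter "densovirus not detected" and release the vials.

Her entry is correct, and the vials can be released. Such wording is unjustified when a small RNA library is its only support. The silencing machinery of an infected culture may produce nothing from a resident densovirus, so sequencing alone would leave the matter unsettled.

In this example, however, the viral genome was also sought directly in the cells being banked. Densoviruses have DNA genomes, and amplification of that DNA does not depend on any host response. The host product shows that the extract contained usable template. The spiked control shows that a small amount of viral target could amplify in it, and agreement between two primer pairs makes a miss through a primer mismatch less likely.

The record should therefore be completed in the ordinary way. Under infection status, write "densovirus not detected," with the passage, date, primers and controls. On a separate line, write "no densoviral small RNAs detected," with the library depth. Neither additional sequencing nor another assay is needed to support those statements.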